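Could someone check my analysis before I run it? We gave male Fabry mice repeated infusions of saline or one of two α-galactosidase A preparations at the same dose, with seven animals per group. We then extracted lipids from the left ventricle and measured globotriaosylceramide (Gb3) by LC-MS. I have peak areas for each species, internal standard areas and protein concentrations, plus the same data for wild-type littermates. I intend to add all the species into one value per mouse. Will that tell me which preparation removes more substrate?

**Best answer**

Yes, adding them up is appropriate here.

A total becomes misleading when a large part of it cannot respond to treatment. This happens in Fabry mouse kidney, where Gb3 with one or two extra ceramide hydroxyls barely changes after enzyme infusion. That pool can hold the total at around half the saline level and make unequal enzymes look alike. For kidney, you would compare the non-hydroxylated sum and report the two hydroxylated classes separately.

Your extracts come from left ventricle. Mouse heart essentially lacks those hydroxylated species, so its total follows the enzyme's effect and can fall to a few percent of the untreated level. Go ahead as follows.

1. Use one species list for every animal, covering the chain lengths and unsaturated forms found in saline and treated hearts.
2. Divide each peak area by the internal standard area, convert it to an amount with your calibration, and divide by the protein in the extracted aliquot.
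3. Add the species to obtain total Gb3 for each mouse.
4. Take the natural logarithm of each total. Calculate the mean for preparation A minus the mean for preparation B, with a 95% Welch confidence interval.
5. Exponentiate that difference and both limits. This gives the ratio of geometric means, and a value below one means that A leaves less Gb3.
6. Report percent remaining for each preparation as 100 × treated/saline, and show the wild-type level alongside.

Look at those littermates before you declare a tie. If both preparations have brought Gb3 down to the wild-type level or the quantification limit, you will need a lower dose to rank them. Otherwise, the ratio of totals and its interval answer your question for the heart.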